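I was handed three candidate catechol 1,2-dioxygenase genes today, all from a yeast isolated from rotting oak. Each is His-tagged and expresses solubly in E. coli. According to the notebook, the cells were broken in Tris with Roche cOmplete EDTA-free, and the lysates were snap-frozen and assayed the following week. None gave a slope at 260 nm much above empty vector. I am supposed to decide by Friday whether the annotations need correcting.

A quick verdict of "misannotated" could throw away three working genes. That cocktail can leave only about a twentieth of a yeast catechol dioxygenase's activity, and freezing can destroy it outright. Those warnings rest on a single enzyme, so I need to test ours. For now I will write "inconclusive, inhibitor interference suspected."

Could I desalt the old tubes? No, because the inhibition may not reverse, and they have been frozen anyway. I need new cultures. I will halve each pellet and lyse cold at pH 7.5 without EDTA, giving only one half the cocktail. I must measure straight away, as a day in the fridge can cost half the activity.

I will follow 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C, subtracting empty vector. Our bacterial positive control goes in too, though it might tolerate a buffer these proteins cannot.

Next I will spike cocktail into untreated lysate, copying the original concentration and contact time. Any candidate that revives without it and fades with it is functional. Only persistent negatives earn work on iron, tags or other substrates.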